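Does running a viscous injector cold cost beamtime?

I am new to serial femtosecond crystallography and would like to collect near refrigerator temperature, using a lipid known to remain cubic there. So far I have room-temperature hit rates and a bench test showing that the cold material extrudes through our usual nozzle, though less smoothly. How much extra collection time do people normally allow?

You may need less time. Warm cubic phase breaks off regularly under the pulses, while colder, stiffer material can run wider and accumulate in blobs. The beam crosses more crystals, sometimes giving around twice the hits. Overlapping patterns index less often, but you can still come out ahead.

Bench tests understate this, so average dozens of beam-on diameters to get the cold-to-warm ratio r. From your warm hit fraction H, estimate cold hits as 1 − (1 − H)^r. The evidence is slim, so schedule from a brief pilot's indexed frames per shot.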